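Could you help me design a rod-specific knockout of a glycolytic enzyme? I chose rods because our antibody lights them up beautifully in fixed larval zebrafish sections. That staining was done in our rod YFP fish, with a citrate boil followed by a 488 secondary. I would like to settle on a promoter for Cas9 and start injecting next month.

Confirm that rods contain the enzyme before building the line. Boiling can extinguish GFP yet spare YFP, which can also resist lithium borohydride, so your green rods may show nothing but the transgene. Repeat the stain in far-red or in non-transgenic siblings, and proceed only if rod labelling persists and requires the primary. Experience varies between labs, so also photograph unstained YFP sections before and after boiling, at your original exposure. Unless they become as dim as boiled non-transgenic sections, keep antibodies out of green, including when you validate the knockout.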